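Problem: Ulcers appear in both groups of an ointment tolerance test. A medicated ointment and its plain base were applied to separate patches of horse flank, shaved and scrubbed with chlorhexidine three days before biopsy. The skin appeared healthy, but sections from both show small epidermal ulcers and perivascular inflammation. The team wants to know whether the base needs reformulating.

Likely cause: Shaving and scrubbing can produce microscopic injury that persists for days in outwardly normal horse skin, including control patches.

Action: Before changing the base, biopsy untouched skin and skin prepared on the same schedule without ointment. Comparable ulcers after preparation alone implicate the preparation. Try gentle clipping, deferring shaving until immediately before sampling, and verify this unproven remedy with pilot biopsies.

Interpretation: Assign only damage above the preparation background to either product. Ulcerated controls can conceal irritation, so equal scores do not clear the medicated ointment.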